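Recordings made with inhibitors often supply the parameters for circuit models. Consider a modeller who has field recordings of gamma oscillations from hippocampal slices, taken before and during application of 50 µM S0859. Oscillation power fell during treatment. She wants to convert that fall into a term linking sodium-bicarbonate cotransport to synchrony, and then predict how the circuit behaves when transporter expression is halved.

She should postpone the fit. Gamma rhythms depend on GABA-A receptors, whose responses this concentration can abolish within minutes while sparing glutamatergic currents. Her parameter might therefore describe receptor block. Potency in slices is unestablished, so she must record isoguvacine responses in tetrodotoxin at several voltages, fit I = g(V − E_GABA), and compare 1 − g_drug/g_baseline with vehicle rundown. The transport term is justified only if block is excluded as the explanation and an independent manipulation, such as knockdown, weakens the rhythm with GABA-A conductance preserved.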